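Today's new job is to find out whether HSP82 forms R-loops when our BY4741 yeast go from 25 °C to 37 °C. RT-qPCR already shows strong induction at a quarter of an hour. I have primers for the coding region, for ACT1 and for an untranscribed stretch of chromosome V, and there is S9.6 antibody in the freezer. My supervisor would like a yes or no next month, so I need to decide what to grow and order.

The standard route is S9.6 DRIP on extracted DNA, but it could give me a false no. Hybrids at a gene that has only just fired probably survive unfixed preparation poorly. Signal at ACT1 would show only that ACT1's hybrids made it through.

So I should catch them in intact cells, using crosslinked RNase H1 as the handle (R-ChIP). That takes two strains, one with FLAG-tagged yeast RNase H1 under tet-off control and one with empty vector. Both come off 5 µg/mL doxycycline 16 hours ahead.

On harvest day, I grow them to OD600 0.5 at 25 °C, retain unshifted portions, and mix the remainder 1:1 with 49 °C medium for 15 minutes at 37 °C. I must not pelet first. With each flask still at its own temperature, I fix 20 OD units for ten minutes (1% formaldehyde, 100 mM potassium phosphate, pH 7.5). Glycine to 0.27 M, a cold wash and freezing follow.

For bead-beating, each pellet needs 1 mL of 50 mM HEPES pH 7.4 with 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. I sonicate, clarify for five minutes at 2,500 × g, remove a 2% input and leave the lysate overnight with 25 µL anti-FLAG agarose at 4 °C.

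Next morning come paired washes in lysis buffer, lysis buffer with 360 mM extra NaCl, and 250 mM LiCl buffer, plus a single TE rinse. Elution takes ten minutes at 65 °C in TE/1% SDS. With proteinase K and 250 mM NaCl added, tubes spend an hour at 42 °C and half an hour at 65 °C before purification and qPCR.

I will plot approximate percent input, 2 × 2^(Ct_input − Ct_IP), without dividing by ACT1, which heat could turn down. A yes requires HSP82 to rise on heating and beat both chromosome V and the heated vector strain, since busy genes precipitate nonspecifically.

Even then, I have indirect evidence from an enzyme that can consume its target. I would seek an associated phenotype enhanced by THO loss and suppressed by RNase H1 overexpression. Little is known about how widely this outperforms DRIP, so I will save unfixed cells to check.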